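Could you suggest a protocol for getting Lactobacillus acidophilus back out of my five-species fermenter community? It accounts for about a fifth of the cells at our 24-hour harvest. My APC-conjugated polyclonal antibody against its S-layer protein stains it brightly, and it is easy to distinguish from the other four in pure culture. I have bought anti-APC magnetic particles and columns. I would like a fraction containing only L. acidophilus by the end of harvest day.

Your reagents are suitable, but add a short trypsin treatment between bead binding and the column. Staining separate cultures cannot show whether the species stick together in the fermenter. Anything attached to L. acidophilus follows it onto the magnet, and rinsing can leave each such species at around one cell per hundred targets. Trypsin can detach these passengers while leaving enough label and beads for capture.

On harvest day, stain with your antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes. Take up the pellet in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.

Wash in separation buffer, spinning as before, and draw off the liquid thoroughly, because leftover serum inhibits the enzyme. **Now resuspend in about 500 µL of 0.25% trypsin-EDTA and hold at 37 °C for 15 minutes.**

Apply the suspension to a conditioned column in the magnet and collect what runs through. Rinse three times with separation buffer, take the column off the magnet, and elute in 500 µL buffer.

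Rehearse this beforehand, since experience with it covers just one strain and antibody. Divide a labelled sample and digest only one portion. Run both eluates and both flow-throughs on the cytometer, gating with your pure cultures to allow for dim polyclonal staining of the other four species. You want fewer unstained events in the digested eluate with no loss of target. If you lose target, cut the digestion time. Look under the microscope too, to confirm that the cell surfaces still fluoresce.

Finally, plate and sequence the eluate. A mixed clump registers as one APC-positive event, so cytometry alone can overstate your purity.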